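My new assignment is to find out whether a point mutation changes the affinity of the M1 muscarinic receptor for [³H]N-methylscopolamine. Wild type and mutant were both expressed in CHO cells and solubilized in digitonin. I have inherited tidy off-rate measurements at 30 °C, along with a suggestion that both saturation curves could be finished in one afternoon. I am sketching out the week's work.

First I'll follow both proteins for 21 hours at concentrations spanning Kd, sampling heavily in the first hour and every few hours afterward. An early flat stretch could be a peak. With digitonin-solubilized Sf9 M2, binding tops out near 20 minutes and settles lower by 9 hours, so assays take about 15. Sites apparently weaken slowly without the off-rate showing it. I don't know whether M1 does this, but unequal overshoots could mimic a mutation effect. I'll compare affinities where every trace holds a lasting, nonzero level, and suspect inactivation if losses continue.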